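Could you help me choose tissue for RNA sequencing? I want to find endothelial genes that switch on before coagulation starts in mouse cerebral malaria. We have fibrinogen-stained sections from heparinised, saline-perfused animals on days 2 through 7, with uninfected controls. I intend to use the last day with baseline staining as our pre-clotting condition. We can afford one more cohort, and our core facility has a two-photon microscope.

Use that cohort to establish when coagulation starts with the circulation intact. Your sections can look normal while mobile, short-lived coagula are present, since heparin and flushing would probably eliminate them. Your chosen day could fall days after onset, making responses to clotting look like its precursors.

1. Schedule live imaging from day 1, with uninfected controls and no heparin.
2. Give green fluorescent fibrinogen intravenously (100 µL at 1.5 mg/mL) both 48 and 24 hours ahead. Mark plasma with intraperitoneal 2% Evans blue at 4 mL/kg.
3. Anaesthetise and thin the skull, irrigating and pausing to prevent heating. Acquire stacks at four to six locations and movies lasting 15–45 minutes.
4. Tally travelling bright aggregates and stationary plugs separately for each mouse. Note dark segments without flow, which may hide unlabelled clots.
5. Perfuse and stain those brains. Evidence for washout is indirect, so check whether coagula seen alive are missing afterwards.
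6. Sequence tissue from before the first excess over controls, moving earlier if day 1 is positive.

This timing applies to superficial cortex, so take your RNA there.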